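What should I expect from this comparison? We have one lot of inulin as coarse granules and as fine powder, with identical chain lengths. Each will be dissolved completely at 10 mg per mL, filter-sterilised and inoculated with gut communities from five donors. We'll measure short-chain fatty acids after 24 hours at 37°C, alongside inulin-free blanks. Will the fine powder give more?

Comparing two grinds does raise a question, because solids can influence cells quite apart from their chemistry, and the chemistry then takes the credit. Indigestible beads can nudge up a gut community's acid output, fine more than coarse, even after 24 hours in 5% glucose, perhaps by providing footholds. Published experience is mixed, so with insoluble bran you should check, using several bead sizes and masses in medium with fermentable sugar, before invoking nutrient access.

That effect requires particles in the culture, however, and yours vanish before the bacteria arrive. Once dissolved and filtered, the two preparations are the same solution. Expect both to exceed the blank and to match each other within experimental error. Run the comparison as planned, without beads, subtract each donor's blank, and attribute the increase to the dissolved inulin.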